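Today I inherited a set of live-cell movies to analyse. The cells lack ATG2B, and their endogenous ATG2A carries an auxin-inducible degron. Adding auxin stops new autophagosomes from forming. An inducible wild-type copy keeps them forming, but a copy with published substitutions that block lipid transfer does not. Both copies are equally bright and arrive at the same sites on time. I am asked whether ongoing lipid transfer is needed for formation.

Rapid depletion reduces my worry about adaptation, but the answer still depends on what the replacement protein has lost. ATG2A holds two membranes together as well as passing lipid between them. Punctual arrival tells me that it finds one membrane, and these movies cannot tell me whether it grips the second.

Some transfer-deficient ATG2A variants are reported to be poor tethers. That comes from a single unquantified observation in vitro, so I should check ours without assuming the worst.

I will search for tethering data on these exact substitutions. If there are none under relevant conditions, I will ask for both purified proteins and measure recruitment of fluorescent liposomes to membranes on beads. I need a dilution series, because excess protein could mask weak tethering, and a blank without protein. Transfer should be compared with identical lipids, vesicle sizes and partners. A low bulk transfer rate alone would be ambiguous, since weak tethering produces that too.

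If tethering survives and transfer does not, the movies support a need for transfer. Until then, I will report that these residues matter beyond recruitment, with either activity possibly responsible.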